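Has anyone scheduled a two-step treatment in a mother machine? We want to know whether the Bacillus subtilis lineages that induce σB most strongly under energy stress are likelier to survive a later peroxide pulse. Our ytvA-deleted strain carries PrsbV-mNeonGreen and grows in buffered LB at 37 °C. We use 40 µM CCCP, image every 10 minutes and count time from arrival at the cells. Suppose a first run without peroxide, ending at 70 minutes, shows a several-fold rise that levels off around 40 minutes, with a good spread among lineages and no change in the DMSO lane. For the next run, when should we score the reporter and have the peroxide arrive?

The reporter rises several-fold and levels off around 40 minutes, with useful variation among lineages and a flat DMSO lane. That points to scoring at 40 minutes and delivering peroxide straight afterwards, when the ranking is developed and the protective proteins should be present.

If that schedule gave a misleading answer despite clean execution, my leading suspect would be CCCP itself. A stable fluorescent protein can plateau because synthesis balances dilution, but also because de-energized cells have stopped both growing and making protein. A run ending at 70 minutes does not tell me whether those cells can recover. I might then attribute deaths to peroxide that CCCP had already caused, with dim lineages simply being the sickest. The strong induction shows that cells were translating early on, so I doubt they are all dying, but delayed loss of viability is plausible enough to need a control. It also argues against prolonging the exposure.

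Maturation lag bothers me less. Fluorescence trails σB activity, but mNeonGreen matures fairly quickly, and the plateau suggests that waiting would add little information. Even if σB activity has already subsided, its protective products should persist for a while. Scoring much earlier would rank lineages partly by onset time, while scoring after peroxide would mix the predictor with the injury. Light-driven induction is unlikely given the ytvA deletion and the quiet DMSO lane, and tubing delay is already excluded from your clock.

I would score each lineage at the 40-minute frame, as the increase over its own baseline, and have peroxide reach the cells at about 45 minutes in medium without CCCP. Follow the pulse with several hours of plain buffered LB, counting sustained elongation and division as survival. Run one parallel lane with identical CCCP exposure and a mock pulse, to see whether brightness predicts recovery even without peroxide. I am fairly sure this timing is right, although any survival advantage would show an association with σB induction and would not establish that σB caused it.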